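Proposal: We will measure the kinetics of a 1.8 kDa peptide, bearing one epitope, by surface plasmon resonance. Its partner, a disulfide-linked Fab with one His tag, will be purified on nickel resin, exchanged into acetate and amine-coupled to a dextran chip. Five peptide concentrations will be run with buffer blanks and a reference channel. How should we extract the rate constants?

Review: Many readers would ask about avidity, but one epitope meeting one binding site excludes it.

I looked harder at the reliance on a deposited layer staying put while the liquid over it changes. A weak hold can fail then, and the missing material gets read as a result. Cultured intestinal glands, for instance, can leave their dish in magnesium-free buffer, probably because their adhesion proteins need the ion, and so distort hormone measurements. Similarly, a Fab held by one His tag can apparently be released when antigen binds, dragging the curve down and making dissociation look too fast.

That requires a reversible attachment. Your tag serves only for purification, and amine coupling joins the Fab to the chip covalently. Subtract the reference and blanks, fit all five concentrations globally to a 1:1 model, and report ka, kd and KD = kd/ka.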